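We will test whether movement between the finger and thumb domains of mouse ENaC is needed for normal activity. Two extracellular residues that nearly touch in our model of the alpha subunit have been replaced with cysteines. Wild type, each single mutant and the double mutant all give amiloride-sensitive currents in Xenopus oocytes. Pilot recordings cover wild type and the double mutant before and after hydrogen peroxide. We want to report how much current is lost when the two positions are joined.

The pilot comparison will not supply the estimate. Peroxide can strongly inhibit a channel through one unpaired cysteine, and because wild type lacks that cysteine, normalizing to it would credit the extra loss to the link.

**Primary treatment.** All four constructs, starting with wild type, will receive 1 µM copper sulfate for about 40 seconds, a wash, and 10 mM DTT for one minute. This pulse can link a pair while sparing the controls. Evidence for it comes from one pair, so our controls must confirm it. We will require a change that is specific to the double mutant, survives washing and reverses with DTT.

**Supporting treatments.** Separate oocytes will receive DTT alone for five minutes to reveal existing bonds. Others will receive 0.045% peroxide for three minutes, wash for one and DTT for two. Excess single-mutant loss that resists DTT will count as a side reaction.

**Estimate.** With R as amiloride-sensitive current after treatment divided by that before, whole-cell inhibition is approximately 1 − R_double × R_wildtype / (R_single1 × R_single2). We will report it for the reagent that disturbs the controls least.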